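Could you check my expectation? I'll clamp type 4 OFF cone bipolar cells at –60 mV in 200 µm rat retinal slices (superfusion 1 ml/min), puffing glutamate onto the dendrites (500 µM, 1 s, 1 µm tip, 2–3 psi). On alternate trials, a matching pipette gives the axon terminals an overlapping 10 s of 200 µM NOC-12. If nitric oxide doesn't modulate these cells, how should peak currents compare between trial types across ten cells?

Let's draw the two pipettes and ask what the second delivers besides nitric oxide. First we have flow, which could move the cell or sweep glutamate away. To change the peak, it would have to disturb the recording or dilute glutamate at dendrites tens of micrometres away, across the inner nuclear layer. A 1 µm tip at 2–3 psi delivers very little fluid, and the dendrites have their own pipette close by, so we expect a negligible effect.

Next we have the solution itself. NOC-12 is usually stocked in dilute alkali and leaves an amine behind as it decomposes. Diluted into buffered saline at normal pH, and aimed at the terminals, neither should appreciably affect dendritic glutamate receptors.

Finally, a second of glutamate desensitises those receptors, and whole-cell responses can run down. With evenly spaced trials and time for washout and recovery, alternation shares these effects almost equally between the two conditions.

So, if nitric oxide doesn't modulate these cells, we expect essentially equal inward peak currents on both trial types. Amplitudes will differ between cells, but the ten NOC-12-to-control ratios should scatter around one, with no consistent shift.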